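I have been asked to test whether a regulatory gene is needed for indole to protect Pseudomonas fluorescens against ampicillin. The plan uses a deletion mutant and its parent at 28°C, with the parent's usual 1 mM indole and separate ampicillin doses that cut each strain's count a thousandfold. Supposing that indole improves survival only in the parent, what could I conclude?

The obvious objection is that the antibiotic might simply overwhelm a frailer mutant, but the doses already inhibit both strains equally.

What hasn't been tailored is the other compound, whose level comes from the parent alone. When unlike things get one treatment, whichever is furthest from its preferred conditions looks worse than it is. Programs that assemble RNA sequences show this: light cleaning of the data suits some but makes another miss many genes, probably because it copes less well with residual errors. My mutant could be that program, and I would mistake an unsuitable dose for a missing mechanism.

So I could write only that protection was not detected at 1 mM. In P. aeruginosa, mutants unprotected at the parental dose can be protected by less indole or by more. I don't know whether that holds in this species, so I'll check both directions. Each strain will get 0, 0.05, 0.1, 0.25, 0.5, 1 and, if tolerated, 2 mM, separately enclosed, with and without its ampicillin dose. At 24 hours I'll divide each ampicillin count by its drug-free partner, and compare that fraction with the one without indole. A displaced peak would suggest altered dose sensitivity. I'll claim a requirement within this range only if the curve is flat and complementation restores it.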